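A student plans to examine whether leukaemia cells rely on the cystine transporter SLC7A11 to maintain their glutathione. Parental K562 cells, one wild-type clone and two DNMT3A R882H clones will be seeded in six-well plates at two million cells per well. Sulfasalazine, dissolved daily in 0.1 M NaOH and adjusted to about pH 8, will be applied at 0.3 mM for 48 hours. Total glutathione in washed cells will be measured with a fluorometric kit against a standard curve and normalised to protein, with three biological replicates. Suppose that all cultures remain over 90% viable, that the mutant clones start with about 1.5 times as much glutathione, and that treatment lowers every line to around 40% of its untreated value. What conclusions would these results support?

The main thing I would weigh is whether sulfasalazine could lower glutathione without blocking cystine uptake. General toxicity would have to empty or kill more than half the cells, which doesn't fit viability above 90%, and normalising to protein allows for slower growth. Oxidation alone wouldn't do it either, because you measure total glutathione. The drug does have other actions, including NF-κB inhibition, but 0.3 mM is in the usual range for inhibiting this transporter, and restricted cysteine supply is much the most direct explanation for a 60% fall.

Sulfasalazine is also strongly coloured, so carryover could dim the fluorescence without affecting your standards. After washing and dilution into the assay, though, far too little should remain to remove over half the signal.

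Your results would therefore support the conclusion that all four lines rely substantially on SLC7A11-mediated cystine uptake to maintain glutathione under these conditions. The evidence is pharmacological, and SLC7A11 knockdown or rescue with 2-mercaptoethanol, which bypasses the transporter, would strengthen it. The two R882H clones also have a larger starting pool, although with one wild-type clone that remains an association with genotype. Taking untreated wild type as 1, it falls to 0.4, while the mutants fall from 1.5 to 0.6. They lose more in absolute terms but the same proportion, so the data show no greater relative dependence or selective vulnerability in the mutants. Nor do they show that any line needs the transporter to survive over these 48 hours.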